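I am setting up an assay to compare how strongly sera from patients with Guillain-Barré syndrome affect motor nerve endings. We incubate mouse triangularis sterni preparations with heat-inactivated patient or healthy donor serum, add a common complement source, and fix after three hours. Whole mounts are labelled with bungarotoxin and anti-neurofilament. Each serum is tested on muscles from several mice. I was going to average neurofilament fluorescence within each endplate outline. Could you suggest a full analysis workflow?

Build the analysis around whether the branches remain continuous. Complement injury can break neurofilament into pieces that stay over the endplate and still bind your antibody. Average fluorescence could therefore make a damaging serum look harmless.

1. Run a pilot with a known damaging antibody plus complement and an uninjured preparation, both fixed at three hours. See whether the stain disappears or breaks up. Support for this approach is limited and comes from mouse diaphragm, so your preparation needs its own check.
2. Save reference images and write down the criteria before comparing sera. Let uninjured muscle define how much irregularity is acceptable.
3. Conceal the serum identities. Choose at least 100 endplates per preparation with the neurofilament channel switched off, so that its appearance cannot influence selection.
4. Assign each terminal by eye. Normal means continuous, well-defined branches. Fragmented means disconnected segments or puncta. Absent means no staining above background. The decisive rule is that fragments count as injury regardless of their brightness or extent.
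5. Examine doubtful breaks plane by plane, because a projection can make separate pieces appear joined.
6. Calculate percentage normal as 100 × normal / (normal + fragmented + absent). For each serum, use one value per mouse as the replicate.
7. Present all three proportions, with fluorescence and coverage as supporting measures.
8. Verify that uninjured preparations are overwhelmingly normal and that a second blinded scorer reaches similar values.
9. Compare the scores with bound antibody, C3c and membrane attack complex, and with nerve-evoked contraction if you record it. Binding may differ between patients, although it should be similar between groups if you later test an inhibitor against one serum.

Fluorescence is adequate where injury clears the stain, but one antibody's behaviour does not predict another's. Repeat the pilot for new sera, concentrations, strains or incubation times. Describe fragmentation as cytoskeletal injury, since it cannot tell you whether the damage would last.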